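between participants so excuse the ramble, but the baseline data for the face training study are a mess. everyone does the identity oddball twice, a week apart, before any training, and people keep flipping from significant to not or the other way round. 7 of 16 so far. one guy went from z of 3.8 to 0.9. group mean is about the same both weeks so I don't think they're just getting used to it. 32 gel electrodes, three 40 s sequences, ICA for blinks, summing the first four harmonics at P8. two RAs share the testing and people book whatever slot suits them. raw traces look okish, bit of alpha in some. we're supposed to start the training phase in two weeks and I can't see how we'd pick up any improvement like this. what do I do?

My best bet is too little data: two minutes at one electrode is thin for individual scores. Flipping also exaggerates the problem, because z depends on a noisy baseline estimate and people near threshold will cross it by chance.

1. Reanalyse first. Average P8, P7, O2 and O1, adding PO7/8 or PO9/10 if available, so cap placement matters less. Crop to whole oddball cycles and average sequences before the FFT. Use summed baseline-subtracted amplitude as your outcome, and check its between-week ICC.

2. Increase to six to eight 60-second sequences with breaks, which should roughly halve the noise. If your existing sequences disagree as much within sessions as between weeks, this is the main fix.

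3. If they agree within sessions, look at setup and sleepiness. Check whether the big changers switched RA or time of day, or had more alpha. Either way, fix each person's RA and slot, and measure cap position.

4. Measure your faces, and enlarge them if they're much under 7 degrees tall (12 cm at a metre). Small faces weaken the identity response, leaving more people near threshold even with a clear base response. Where someone looks on the face also matters, so keep fixation position and viewing distance the same across sessions.

5. Inspect your 3.8 to 0.9 case. A higher noise floor suggests poor contact or drowsiness, while a weaker base response suggests he wasn't watching.

This week, run the longer version twice on five or six people. If the differences are small enough for your expected training gain, redo everyone's baseline that way. If not, you can still test improvement at group level against an untrained control group, averaging two sessions per time point, though you may need more participants.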